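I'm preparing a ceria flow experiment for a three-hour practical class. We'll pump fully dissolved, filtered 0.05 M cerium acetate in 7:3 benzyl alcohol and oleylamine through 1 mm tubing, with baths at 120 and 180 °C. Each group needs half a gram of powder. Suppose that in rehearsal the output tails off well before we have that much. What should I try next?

Many would blame undissolved salt in the pump, but your dissolved and filtered feed rules that out.

Filtering does nothing about solid that appears after the liquid enters the channel. Wherever a product precipitates in so little space, it can pile up faster than a smooth stream carries it away.

Fading output would therefore point to ceria choking the heated tubing, which is what this mixture does when pumped alone. A fresh coil would only restart the process, and you might drop a workable experiment from the course.

Next, add water as a carrier and let your baths boil it. It is tempting to tame the boiling by pressurizing or cutting back the water, but the steam is probably what carries the droplets through and keeps the bore open.

Set the precursor to 2 mL/min and the water to 1.5 mL/min, and combine them before any heating. Allow 3 m of tubing in each bath and another 3 m to cool. Tie the open outlet into a vented receiver in the hood, with a shield between it and the students. At roughly 16 mg of washed powder per minute, each group should collect for about 35 minutes.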